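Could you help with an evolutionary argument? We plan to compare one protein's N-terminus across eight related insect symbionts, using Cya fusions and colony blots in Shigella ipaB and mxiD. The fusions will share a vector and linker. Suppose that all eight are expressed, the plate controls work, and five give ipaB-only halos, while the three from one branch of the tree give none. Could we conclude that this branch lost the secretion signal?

Your claim of loss would rest wholly on things not observed. Whenever a detector overlooks some true cases, a difference in detectability can pass for a difference in biology. Agreement among relatives offers little protection, since similar samples may be overlooked alike.

Halos are known to be incomplete in this way. Some expressed fusions that look negative as colonies are plainly secreted in liquid, a discrepancy that remains unexplained. Your five positives would stand, but you might be placing an evolutionary event on a branch where nothing was lost.

All three halo-negative fusions would need testing in broth. Take exponential cultures of both hosts, and immunoblot the pellets beside supernatants concentrated roughly 25-fold. Check each construct for retention of cAMP receptor protein and for IpaD release from ipaB. Include one of your positives and a known non-secreted fusion.

Then ask what share of each fusion got out, since orthologs may be expressed very unequally. A substantial share from ipaB alone means that the signal is retained. A trace from a very abundant fusion doesn't establish that. If the three remain negative, recheck their annotated start codons against the other five, and report "no signal detected in either assay", as a fusion can present a real signal poorly.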